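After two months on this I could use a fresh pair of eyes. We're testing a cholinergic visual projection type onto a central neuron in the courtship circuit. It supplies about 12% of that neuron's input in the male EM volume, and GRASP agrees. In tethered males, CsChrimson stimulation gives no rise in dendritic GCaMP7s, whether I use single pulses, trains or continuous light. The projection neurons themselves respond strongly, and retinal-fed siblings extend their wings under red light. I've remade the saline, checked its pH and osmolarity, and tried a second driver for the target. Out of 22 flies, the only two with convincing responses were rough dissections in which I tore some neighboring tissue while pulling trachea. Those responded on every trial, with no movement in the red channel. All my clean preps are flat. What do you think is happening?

My best bet is that your target is held down by inhibition, and the tears removed it. Repeatable responses with a stable red channel suggest that those two flies are showing you a real connection.

1. Inhibition could be tonic or recruited by your stimulus. Image the dendrites in a clean prep before and 15 minutes after adding 150 µM picrotoxin (for GABA-A and GluCl) plus 50 µM CGP54626 (for GABA-B). These doses are starting points: if it stays flat or weak, raise picrotoxin to 300 µM, watching for seizure-like activity. Disinhibition releases spontaneous activity, so include no-retinal controls under the same drugs and accept only stimulus-locked responses.
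2. The gate may normally open with arousal, which is known to boost visual signaling in the courtship circuit. Try isolated males, foreleg contact with a female, or independent P1 activation.
3. Tearing may have improved saline or light access, though your strong presynaptic responses make this less likely. Gentle local desheathing without drugs tests it.

I'd run baseline, desheathing and the blockers sequentially in five or six males. Also check your stacks from the two responders, because a shared damage site, compared with the target's GABAergic and glutamatergic inputs in EM, could identify the inhibitor.

If the blockers work, that supports a functional pathway suppressed in your prep, so report it alongside the drug-free result. Add 1 µM TTX to the mixture to test directness, then silence the candidate or knock down Rdl, GluCl or GABA-B receptors in the target. If everything stays flat, reproduce the lesion deliberately and patch the target, since GCaMP can miss subthreshold input.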